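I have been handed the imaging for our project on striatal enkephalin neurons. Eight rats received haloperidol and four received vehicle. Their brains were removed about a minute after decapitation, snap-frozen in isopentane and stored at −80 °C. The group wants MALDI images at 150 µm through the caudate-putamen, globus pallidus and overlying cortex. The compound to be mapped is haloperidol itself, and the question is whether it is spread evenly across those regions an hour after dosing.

Are these frozen brains suitable? Freezing falls short when the targets are endogenous neuropeptides, because peptidases cut them until the tissue freezes and probably start again at thaw-mounting. For an enkephalin map, I would want fresh brains heat-stabilized at 95 °C before freezing. I would also be wary with GABA or monoamine metabolites, which can read high in unheated tissue.

Here, though, I am measuring haloperidol. It has no peptide bonds, so peptidases cannot alter its distribution. Heating would bring some flattening, drying and small voids for no expected benefit. Snap-freezing was the right preparation, and I will use the brains as they are.

1. I will let each brain equilibrate in the cryostat at about −20 °C and cut 12 µm sections at matched anatomical levels.
2. I will thaw-mount dosed and vehicle sections together on conductive slides, keep adjacent sections for histology, and dry the slides in a desiccator.
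3. After taking optical scans, I will spray on deuterated haloperidol as an internal standard, followed by matrix, using identical settings throughout.
4. I will calibrate the instrument and spot a dilution series on spare vehicle tissue to establish the detection limit and linear range.
5. I will acquire the images at 150 µm in randomized order, confirm the drug's identity by tandem mass spectrometry, and check the vehicle sections for interfering peaks.
6. In every pixel, I will divide the drug signal by the standard signal to correct for regional ion suppression.
7. I will outline the three regions from the histology, average the normalized signal within each, and compare regions within animals, treating the rat as the unit of replication.

No new animals are needed, so I can book the cryostat this week.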